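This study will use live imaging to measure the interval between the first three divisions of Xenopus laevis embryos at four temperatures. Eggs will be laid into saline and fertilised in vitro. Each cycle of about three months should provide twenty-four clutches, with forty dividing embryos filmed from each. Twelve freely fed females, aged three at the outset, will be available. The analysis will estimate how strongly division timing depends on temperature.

Each female will receive 500 U hCG twice, seven days apart, before her three-month rest, subject to ethical approval. The repeat yields about as many eggs as the first induction, whereas the conventional schedule would leave us with half the required clutches. We accept the added procedure and its larger, transient corticosterone peak.

A smaller share of second-clutch eggs cleaves, about two-thirds of the earlier share, but it is unclear whether re-induction itself lowers it. We will stagger females so that repeat and rested animals lay on the same days, use common sperm, and keep clutches apart. Egg counts and cleavage will be compared across several sessions.

If repeat clutches fall behind, we will inseminate 1.5 times as many eggs, score cleavage early and fertilise more as needed. This margin has yet to be validated, so a persistent gap will be budgeted using our own ratio.

Every clutch will be divided among all four temperatures. We will model division interval against temperature and induction order, with random effects for female, clutch and session.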